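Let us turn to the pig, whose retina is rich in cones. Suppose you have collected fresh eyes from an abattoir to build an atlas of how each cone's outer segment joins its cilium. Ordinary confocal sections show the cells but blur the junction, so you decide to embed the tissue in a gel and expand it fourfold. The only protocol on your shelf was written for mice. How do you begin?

Nearly everyone would copy its 15 minutes in 4% paraformaldehyde. In dogs, that wrecks outer segments while leaving convincing cilia. Dog eyecups fare better with 3 hours at 4%, then 24 hours at 2%, and still expand about fourfold with ciliary proteins in place.

For pigs, this is only a starting point. Try both schedules on matched tissue, denaturing each for 90 minutes at 95°C. Judge cone arrestin and rhodopsin outlines against unexpanded sections, and separately divide final gel diameter by initial diameter. Choose whichever preserves shape while expanding and labeling adequately.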